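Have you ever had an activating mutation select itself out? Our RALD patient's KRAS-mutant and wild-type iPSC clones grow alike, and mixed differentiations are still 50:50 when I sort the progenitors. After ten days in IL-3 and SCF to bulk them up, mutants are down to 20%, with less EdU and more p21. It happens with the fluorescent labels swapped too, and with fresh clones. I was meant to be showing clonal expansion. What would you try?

Activating RAS mutations can certainly select themselves out, and your controls make a label or clone artefact unlikely. I'd try replacing IL-3 with FLT3L first. These are the explanations I'd consider, in order:

1. IL-3 signalling on top of mutant KRAS is causing arrest, which fits the EdU and p21. KRAS-mutant iPSC progenitors can survive and cycle better than wild type in SCF plus FLT3L, yet fall behind with IL-3, even on its own, so skip the bulking step. Results vary between labs and may depend on the allele, so check the direction in your clones.
2. The mutants are maturing earlier, probably into monocytes, and leaving the cycle. Check CD34, CD14 and CD11b, and compare EdU within matched gates. If the gap disappears, start with earlier progenitors and shorten the assay.

Split freshly sorted 50:50 cells across 0, 0.1, 1 and 10 ng/ml IL-3 with SCF and FLT3L constant, plus a cytokine-free arm. Include your usual recipe with and without roughly 1 and 3 nM trametinib. Measure pERK early, then ratios, EdU, p21 and viability on days 3, 7 and 10. If partial MEK inhibition raises mutant EdU, that argues strongly for excessive ERK signalling.

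Use counting beads, because a rising mutant fraction could just mean that wild type is dying. If no condition gives expansion, try colony assays in low GM-CSF, or survival after cytokine withdrawal, which is relevant to the apoptosis defect in RALD. Expect lower yields without IL-3. For more cells, scale up the differentiation, where your ratio still holds.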